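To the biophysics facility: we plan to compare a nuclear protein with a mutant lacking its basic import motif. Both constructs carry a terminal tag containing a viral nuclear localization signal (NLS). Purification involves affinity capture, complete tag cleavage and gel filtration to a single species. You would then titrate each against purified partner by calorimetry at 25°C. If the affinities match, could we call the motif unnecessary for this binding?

Your design removes one basic segment and supplies another. When two parts can do one job, losing either may seem harmless. That is why rescue of a co-immunoprecipitation by an added NLS leaves a motif's binding role unresolved: the newcomer possibly takes over the contact. Such experiments call for changing the native motif at a position that import tolerates, such as the third core residue of a classical monopartite NLS.

To substitute, however, the NLS must be present when the proteins meet. Yours leaves with the tag before the titration. Matching affinities would therefore show that the motif is unnecessary for binding between these purified proteins under your conditions. Send them in matched buffer, and we will run them as planned.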